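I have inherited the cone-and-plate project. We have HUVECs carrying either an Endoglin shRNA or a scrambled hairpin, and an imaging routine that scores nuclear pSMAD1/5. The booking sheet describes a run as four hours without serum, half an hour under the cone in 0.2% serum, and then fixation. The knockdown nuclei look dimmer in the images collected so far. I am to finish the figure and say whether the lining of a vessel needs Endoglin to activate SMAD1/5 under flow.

What is actually under that cone? Blood carries roughly 0.5–15 ng/mL BMP9, so multiplying by 0.002 leaves 1–30 pg/mL. ALK1 needs about 50 pg/mL for a half-maximal response. A co-receptor that captures ligand could look indispensable at that level, whichever instrument supplies the shear.

My main dishes will therefore stay unstarved in complete medium with 20% serum, static ones included. I'll fix separate dishes after 30 minutes and 24 hours at 1 and 30 dyn/cm², ramping up gradually for long high-shear runs, and compare hairpins within each condition.

I need both times. In rich medium I expect the early dimming to disappear, and by the next day the knockdown nuclei should be brighter at either shear. Medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc, which traps BMP9/10, should remove that excess.

The old recipe becomes a side comparison, with and without added BMP9, since serum changes many things. I'll write "required" only if the defect survives in 20% serum. These expectations rest on limited culture work, and real vessels remain untested.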